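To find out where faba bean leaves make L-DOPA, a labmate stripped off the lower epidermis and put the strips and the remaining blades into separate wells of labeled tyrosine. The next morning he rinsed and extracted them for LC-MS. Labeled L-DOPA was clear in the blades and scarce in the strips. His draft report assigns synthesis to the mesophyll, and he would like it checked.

The report assumes that the strips kept whatever they made. Lupin peels lose nearly all their alkaloids within hours in medium. Faba bean may differ, so he should compare unlabeled L-DOPA in fresh and incubated strips. Assaying the wells may not settle matters, since cells can die and products can degrade.

The most useful change is to postpone dissection. He should stand whole detached leaves with their petioles in labeled tyrosine, alongside unlabeled controls. At 0, 6, 10, 18 and 24 hours, he should peel at least three leaves and freeze the fractions immediately. The stripped blade still carries upper epidermis, so a mesophyll sample must be scraped from its exposed face while frozen.

After normalizing to mass and an internal standard, he should see which tissue leads in labeled L-DOPA and in percent labeling, 100 × labeled / (labeled + unlabeled). Labeled tyrosine levels will show whether that tissue was simply better supplied. Rapid import remains possible, so the assignment also needs independent support, such as early mass spectrometry imaging.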